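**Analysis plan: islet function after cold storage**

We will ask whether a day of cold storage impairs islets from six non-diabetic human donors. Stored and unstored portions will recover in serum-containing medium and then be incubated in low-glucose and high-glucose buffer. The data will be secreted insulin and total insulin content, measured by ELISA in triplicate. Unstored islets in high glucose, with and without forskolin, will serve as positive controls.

We considered whether these controls need an insulin sensitizer. That question arises with phospho-Akt, where IGF-1 alone can leave non-diabetic human islets near baseline after 90 minutes in serum, while IGF-1 plus MSDC-0160 raises Thr308 and Ser473. Results differ between labs, so anyone using that readout should compare vehicle, each agent and both in their own islets.

Our endpoint is insulin secretion. Cultured human islets secrete insulin in response to high glucose, with or without forskolin, and need no sensitizer to do so. The standard controls therefore apply.

We will divide secreted insulin by insulin content and average the triplicates. The stimulation index will be the high-glucose value divided by the low-glucose value. We will compare log-transformed indices for stored and unstored islets, paired by donor, and report the ratio with its confidence interval. A preparation whose positive controls do not respond will be investigated for poor islet quality or an assay fault, as usual. We will proceed with the glucose and forskolin controls as written and add no sensitizer.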